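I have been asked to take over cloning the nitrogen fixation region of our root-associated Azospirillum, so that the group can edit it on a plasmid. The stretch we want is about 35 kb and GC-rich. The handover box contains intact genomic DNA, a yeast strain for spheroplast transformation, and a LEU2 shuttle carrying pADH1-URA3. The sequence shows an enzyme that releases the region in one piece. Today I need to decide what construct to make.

I will put the homology outside the selection cassette, with about a kilobase on each side of pADH1-URA3, and open the vector at a unique site in a short linker after the promoter. Yeast can use arms set back from the break. Recombining both exchanges the cassette for my region, whereas merely joining the ends switches URA3 back on and makes 5-FOA lethal.

That spares me an awkward choice. Only around 130 bp fits between promoter and gene, and hooks that small might never retrieve the region. Kilobase arms with no counter-selection would probably bury it among empty clones.

I need both arms to come from the released fragment, arranged as on the chromosome, with the terminal operons' promoters included. The shuttle's original cassette comes out before I assemble the new arrangement. Each transformation gets 0.1–0.2 µg opened vector and 2–4 µg genomic digest, followed by leucine-free medium containing 1 mg/ml 5-FOA.

Support for this design is sparse, and I cannot assume a yield for Azospirillum. I will verify that uncut vector confers 5-FOA sensitivity, amplify both edges and the centre from survivors, and map positives by digestion.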